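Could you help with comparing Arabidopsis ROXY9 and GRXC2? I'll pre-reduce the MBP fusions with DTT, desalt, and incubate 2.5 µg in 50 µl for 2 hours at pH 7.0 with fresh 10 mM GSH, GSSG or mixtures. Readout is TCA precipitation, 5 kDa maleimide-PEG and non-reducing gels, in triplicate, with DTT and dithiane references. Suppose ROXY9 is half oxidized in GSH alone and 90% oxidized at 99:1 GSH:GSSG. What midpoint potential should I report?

The protein responds to the actual ratio [GSSG]/[GSH]², whereas the calibration uses the amounts added. Even fresh GSH typically contains a few tenths of a percent GSSG, give or take, and more forms in air over two hours. This matters little in GSSG-rich mixtures but sets the potential of the GSH-only sample. Half oxidation there therefore need not indicate an unreducible fraction, and treating it as the reduced baseline would shift the fitted midpoint too positive. The error would not cancel against GRXC2 if that protein's transition lies where added GSSG dominates.

The two observations allow a rough check. Taking −240 mV for glutathione at pH 7.0 and 25°C, 9.9 mM GSH with 0.1 mM GSSG gives about −240 mV. For a two-electron disulfide, 90% oxidation places the midpoint 28 mV lower, near −268 mV. Half oxidation in 10 mM GSH would then require only about 12 µM GSSG, or 0.12%, which is entirely plausible. The protein itself, at roughly 1 µM, contributes little. However, this estimate rests on a point near the plateau, where 85% versus 95% oxidation moves it by about 15 mV.

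The calculation also assumes an intramolecular disulfide. Glutathionylation blocks PEG labelling too, but depends on [GSSG]/[GSH], so the number of protected cysteines should be checked from the band shifts or by intact mass. The DTT reference should confirm that the protein can be fully reduced and labelled.

No firm midpoint should be reported from the nominal glutathione series, because it misses the reduced half of the transition. The data suggest roughly −270 mV at pH 7.0, provisionally and assuming a disulfide. A reportable value requires measuring GSSG at the end of incubation and extending the series to more reducing potentials, or running a full DTT/dithiane titration under anaerobic conditions.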